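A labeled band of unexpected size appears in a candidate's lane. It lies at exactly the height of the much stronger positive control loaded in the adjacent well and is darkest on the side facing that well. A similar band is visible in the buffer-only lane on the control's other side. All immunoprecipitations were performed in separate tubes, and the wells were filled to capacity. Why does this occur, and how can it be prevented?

The band is almost certainly positive control that spilled into the neighboring wells during loading. It matches the control's height, is strongest on the side facing it, and also appears in a lane that received only buffer. Wells filled to capacity overflow easily, and even a tiny fraction of a strongly labeled sample is visible beside a weak one.

To prevent it, fill wells to no more than about two thirds, eluting in a smaller volume or using larger wells if necessary. Check that the dividers are intact after removing the comb, load slowly with gel-loading tips and avoid expelling a final air bubble. Leave one or two lanes containing only sample buffer between the control and the candidates, load the control last and start the run promptly. Loading five to ten times less control also helps, because it brings the signals into a range suited to one exposure.

A very strong band can also spread its signal onto adjacent areas of film or a phosphor screen without any sample moving. This usually gives a diffuse halo that ignores lane boundaries. To distinguish the two, cut the control lane out of the existing membrane and expose the remainder again. A band that persists is material in the lane, whereas one that disappears came from the exposure and can be limited by shorter exposures and tight contact in the cassette.

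Do not count this band as evidence that the candidate binds RNA, or prepare a library from that lane if spillover is confirmed, since the control's RNA could dominate the reads. Rerun any remaining sample or repeat the immunoprecipitation, ideally using a separate gel for material that will be sequenced. Genuine signal should lie at or just above the candidate's western band, depend on UV and spread upward with less RNase.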